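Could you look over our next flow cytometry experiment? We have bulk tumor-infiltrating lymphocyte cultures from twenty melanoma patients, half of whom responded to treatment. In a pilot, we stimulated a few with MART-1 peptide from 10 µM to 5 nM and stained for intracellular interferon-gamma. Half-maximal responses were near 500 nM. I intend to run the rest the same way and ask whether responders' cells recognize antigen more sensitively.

Add 1, 0.1 and 0.01 nM before you thaw anything else. Your cultures are mixtures of clones, and the midpoint mostly describes the commonest ones. A few very sensitive clones would keep responding below 5 nM, forming a shallow tail that your range would cut off and a single sigmoid would smooth over.

Test cultures at matched expansion and check that their specific-cell frequencies are similar. Include several unstimulated tubes, and acquire enough events to resolve a few percent of the maximal response.

Fix your main readout now as the lowest dose at which the unsubtracted cytokine-positive frequency is at least double the unstimulated frequency. Require the higher doses to pass too. Compare patient groups by Mann–Whitney test, keeping EC50 secondary, and dilute further if pilots are still positive at 10 pM.

Then rule out response size, since twice as many responding cells can halve that dose with no gain in avidity. Backgrounds should be comparable, and the tail should remain when you plot percent of maximum.

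Support for this approach is slim, so rerun several cultures and, if possible, titrate a tetramer as well.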